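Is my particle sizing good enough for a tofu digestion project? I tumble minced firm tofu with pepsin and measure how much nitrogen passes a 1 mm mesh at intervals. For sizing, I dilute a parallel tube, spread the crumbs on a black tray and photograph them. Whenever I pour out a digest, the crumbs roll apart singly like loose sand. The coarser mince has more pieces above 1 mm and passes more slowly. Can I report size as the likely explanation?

Yes, you can. Diluted photographs mislead when a sticky gel forms clumps, because the mesh holds back whole clumps while the camera sees only their separated fragments. Your crumbs already roll apart in the digest itself, so the mesh and the camera encounter the same individual pieces. Keep spreading them out, since that reduces overlap. Convert each outline to a diameter with d = 2√(area/π), calculate the share of total area in pieces above 1 mm, and plot that against nitrogen passage at each time. Slower passage of the coarser mince is the expected result.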